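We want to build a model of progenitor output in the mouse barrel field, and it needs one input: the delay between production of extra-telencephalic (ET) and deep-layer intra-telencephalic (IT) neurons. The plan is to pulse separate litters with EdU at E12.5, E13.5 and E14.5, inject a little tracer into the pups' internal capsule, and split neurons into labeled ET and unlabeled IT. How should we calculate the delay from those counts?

Fill the callosum at P5 with a second tracer, opposite the capsule injection, and calculate the delay from positively traced neurons only.

To see why, take one layer on the capsule side at P10. For birth date d, EdU-positive neurons per section comprise subcortically traced cells S(d), callosally traced cells C(d), and untraced cells U(d). Double labeling is negligible, so the total is S + C + U.

Exclusion sets IT(d) = C(d) + U(d). This step assumes that every untraced neuron is IT. Yet both tracers miss essentially the entire E12.5 cohort, so your earliest IT value would rest on that assumption alone. If these are non-IT layer 6 cells, IT production could wrongly seem to start first. Assigning them to ET could instead exaggerate ET's lead, since they might be noncallosal IT or local neurons.

Leaving U out gives s(d) = S(d)/ΣS and c(d) = C(d)/ΣC, summed across dates. Then delay = Σd·c(d) − Σd·s(d).

Callosal identification is workable, though not demonstrably more accurate than exclusion. Give the model this delay between traced populations, and keep U as unclassified.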